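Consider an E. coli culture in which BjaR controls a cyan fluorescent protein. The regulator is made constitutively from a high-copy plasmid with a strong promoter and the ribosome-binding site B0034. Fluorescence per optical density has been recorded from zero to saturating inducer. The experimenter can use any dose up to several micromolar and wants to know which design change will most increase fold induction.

Let x be activator abundance relative to that needed for half-maximal induced transcription, and let ε be its small relative activity without ligand. In a simple model, induced transcription is x/(1 + x) and leak is εx/(1 + εx). Their ratio, (1 + εx)/[ε(1 + x)], approaches one as x grows, so generous expression destroys contrast. Excess can also lower induced fluorescence, though the mechanism is unproven. Therefore, start with B0033 or weaker, cutting BjaR translation at least a hundredfold. Fewer activators require more inducer, so retitrate, dose at twenty times the new half-maximal concentration, and check for a lower baseline and higher plateau.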